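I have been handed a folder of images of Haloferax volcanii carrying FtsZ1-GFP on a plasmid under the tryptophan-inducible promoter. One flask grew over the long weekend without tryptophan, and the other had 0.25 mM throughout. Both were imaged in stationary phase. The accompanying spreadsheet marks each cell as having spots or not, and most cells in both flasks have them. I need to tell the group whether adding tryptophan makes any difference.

A yes-or-no column cannot answer this. The promoter leaks in stationary phase, and a little stable, polymerizing protein probably suffices for a visible spot. Both flasks could score alike while their spots differ about tenfold in brightness.

So I need spot number, size and intensity, from unsaturated images taken with identical settings. I expect several small, dim spots without tryptophan and one large, bright focus with it. I will also calculate each cell's mean pixel value minus background and plot it logarithmically beside plasmid-free cells.

Can I call the induced pattern normal? I cannot, because even mild continuous induction may produce inclusion bodies. I will dilute each culture into fresh medium, keeping its tryptophan level, and image at 0, 6, 12 and 18 hours, counting rings separately. Spots from leakage should clear by about 12 hours. If single bright foci remain, I will recommend weaker or shorter induction.

These expectations rest on one fusion, with aggregation unconfirmed biochemically, so I will report the ratio I actually measure.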